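Two flasks of yeast can both be consuming ethanol while only one expresses strongly from the ADH2 promoter. Cells grown on ethanol throughout do well. Those that first exhaust the glucose in minimal medium do poorly, possibly because they are left with little capacity to make protein.

Likewise, two syringes of equally viable B16F10 melanoma cells can perform differently in mice. Cells from overcrowded dishes form tumours less well, probably having shifted towards slower growth. Present conditions are an incomplete description of anything alive.

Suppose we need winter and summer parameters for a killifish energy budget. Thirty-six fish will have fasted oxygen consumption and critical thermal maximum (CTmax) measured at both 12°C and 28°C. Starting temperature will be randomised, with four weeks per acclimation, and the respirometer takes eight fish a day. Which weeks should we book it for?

Half our winter fish will arrive by way of summer, much as some yeast reach ethanol by way of glucose. After four cold weeks, killifish previously acclimated and tested warm still have lower metabolism and about 1°C higher CTmax. Pooling would understate winter costs relative to cold-first fish and exaggerate the seasonal change.

The reverse order leaves no detectable trace at 28°C, so balancing cannot cancel this. Crowded cells can be replaced, but we need the same fish twice. These precautions are reasoned, though untested:

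1. Book weeks four and eight for cold-first fish. For warm-first fish, book week four and weeks ten to twelve, allowing six to eight cold weeks.
2. Check for a plateau in spare fish with matching histories, using new individuals each time.
3. Measure metabolism before CTmax.
4. Compare orders separately at each temperature. If only the cold values differ, estimate the temperature effect from first-period data.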